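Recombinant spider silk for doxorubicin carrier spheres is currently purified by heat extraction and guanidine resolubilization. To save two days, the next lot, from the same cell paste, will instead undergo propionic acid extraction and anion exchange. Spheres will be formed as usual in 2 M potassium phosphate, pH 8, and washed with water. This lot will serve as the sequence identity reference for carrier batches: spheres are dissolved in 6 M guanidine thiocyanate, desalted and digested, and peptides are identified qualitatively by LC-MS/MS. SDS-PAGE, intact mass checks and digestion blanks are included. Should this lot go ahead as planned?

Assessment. The lot must yield peptides that establish the same sequence as the carrier batches. Because the cell paste is unchanged, the new purification matters only if it alters the chain, or adds enough foreign material, to confuse a qualitative identification.

Propionic acid is a potential acyl donor as well as an extractant, and propionylation would add 56 Da to amines or hydroxyls. However, the free acid in water is a poor acylating agent, far less reactive than its anhydride or concentrated formic acid, and amines are protonated at extraction pH. Any trace adduct would leave ample unmodified peptide for identification, while extensive modification would show in the intact mass.

Acidity can also cleave the backbone, particularly at Asp-Pro bonds, or deamidate glutamine. Both reactions generally need heat or prolonged exposure to become substantial in a weak acid, and typical silk repeats contain little aspartate. Dropping the heat step removes one means of inactivating host proteases, but acid suppresses and precipitates most of them too. Minor clipping would preserve nearly all identifying peptides, and the planned gel and mass checks would reveal major degradation.

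Anion exchange may leave a different set of host proteins and less nucleic acid, which could shift sphere size or doxorubicin loading. That would matter in a reference for purity or carrier performance, but this lot serves neither purpose, and bacterial peptides are readily distinguished from silk. Further downstream, concentrated phosphate induces beta-sheet structure that resists digestion, while the guanidine thiocyanate that undoes it can disable the protease and suppress ionization. Water washing and desalting address the carryover, and these steps are independent of the purification change. Thiocyanate also does not carbamylate proteins as the cyanate from urea does.

The lot should go ahead as planned. Confidence is high that the new route will give a valid sequence identity reference, since the plausible side reactions are too slight to obscure the peptides and the existing checks already cover any gross change.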